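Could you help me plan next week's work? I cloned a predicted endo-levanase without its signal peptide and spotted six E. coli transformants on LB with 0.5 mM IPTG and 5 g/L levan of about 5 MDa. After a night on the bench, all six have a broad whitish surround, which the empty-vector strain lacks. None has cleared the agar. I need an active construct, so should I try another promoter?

Keep your construct for now, because all six are candidate positives. Incomplete digestion can whiten levan agar, so waiting for clearing can hide good activity.

Melt plugs from the white zone, its edge, remote agar and the vector control at 100°C. Run 0.5 µL of each by silica thin-layer chromatography with levan and short sugar standards, then stain. A ladder of oligosaccharides unique to the zone and edge supports endo-levanase activity. Do this before recloning, since the whitening has been characterised for only one enzyme on one levan.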